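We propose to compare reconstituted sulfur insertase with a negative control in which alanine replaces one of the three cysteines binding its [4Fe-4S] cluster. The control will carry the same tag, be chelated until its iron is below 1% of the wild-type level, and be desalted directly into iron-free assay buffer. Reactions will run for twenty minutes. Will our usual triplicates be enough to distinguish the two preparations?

Review: I paused over the use of a small alteration as a zero, because whatever function survives can grow large in favourable conditions. Bacteria carrying a repressed but hyperactive transposase can die out, probably because slight leakage does damage in every generation. In this insertase, a single variant can reach about two-thirds of normal activity, a gap that triplicates might not resolve.

However, that recovery follows reconstitution, when excess iron and sulfur probably fill the weakened site. Your control is stripped of iron and never given any back, so it has nothing from which to build a cluster. It is the verified lack of iron that makes this preparation a sound negative. Plan for a large difference, load equal amounts of protein, and run the triplicates as proposed.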